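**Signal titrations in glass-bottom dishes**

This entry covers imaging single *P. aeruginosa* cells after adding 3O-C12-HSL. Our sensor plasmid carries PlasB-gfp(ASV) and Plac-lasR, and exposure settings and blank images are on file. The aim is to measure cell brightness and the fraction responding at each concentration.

Most people first try a ΔlasI ΔlasR host, which may stay dark. Results differ between labs, so check each point locally.

1. Use ΔlasI with native lasR, because Plac-lasR can be effectively silent. Accept a lasR deletion only if six hours with 1 µM signal raises fluorescence above solvent.
2. Image uninduced cells for six hours or more, and allow longer for resetting, because the GFP(ASV) half-life can be about six hours.
3. Pilot log-spaced doses from 1 nM to at least 10 µM, because 1 µM may not saturate. Confirm a plateau, then sample closely around the midpoint.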